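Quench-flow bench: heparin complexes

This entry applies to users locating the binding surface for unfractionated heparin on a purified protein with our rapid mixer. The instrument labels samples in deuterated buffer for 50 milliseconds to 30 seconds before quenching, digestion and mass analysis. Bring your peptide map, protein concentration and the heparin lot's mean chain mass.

1. Load five protein molecules per heparin chain first. Avoid aiming for saturation, because long chains recruit multiple proteins, and even equal amounts can suppress exchange throughout and spoil peptide recovery.
2. Run 2:1 and heparin-free mixtures too, to see where protection strengthens or spreads.
3. Examine early times, when limited heparin is likeliest to leave a footprint.
4. Settle on the least heparin giving localized protection with coverage intact, since more can blur the site. Increase it slowly if uptake is unchanged.
5. Repeat that condition to validate it, because findings elsewhere are inconsistent.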